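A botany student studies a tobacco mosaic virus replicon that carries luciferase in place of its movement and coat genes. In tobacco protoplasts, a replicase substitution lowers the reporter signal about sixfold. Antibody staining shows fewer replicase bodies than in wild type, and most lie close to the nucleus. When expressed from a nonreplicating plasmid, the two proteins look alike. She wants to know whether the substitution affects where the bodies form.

**Question 1. Does the plasmid result close the matter?**

No. It shows only that no difference was detectable in that expression system. A protein can behave differently during replication, so even an abnormal plasmid pattern would need checking there. Her original comparison is also ambiguous, because both the residue and the replication level changed.

**Question 2. Which comparison separates those explanations?**

She should add preferably two replicons weakened about sixfold by changes in a functionally separate region. At fixation, their input-corrected reporter signals and replicase levels must match her mutant's. She then images everything together with wild type and a polymerase-dead background control. In random positive protoplasts, she measures distances from bodies to the nuclear boundary and counts bodies separately.

**Question 3. How should she interpret the outcome?**

A shift unique to her mutant is not explained by low replication alone. Any change shared with the controls has unproven specificity. The approach rests on hepatitis C work with mixed results across laboratories, so she should test it in independent protoplast preparations.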